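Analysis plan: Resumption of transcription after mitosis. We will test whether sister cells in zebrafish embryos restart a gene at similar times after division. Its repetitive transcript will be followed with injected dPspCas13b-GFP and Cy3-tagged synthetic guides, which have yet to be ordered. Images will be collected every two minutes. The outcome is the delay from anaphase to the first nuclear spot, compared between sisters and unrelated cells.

Delays will be calculated only from guides carrying Cy3 on the 5′ spacer end, with the 3′ direct repeat left native. This placement improves contrast, whereas dye on the repeat, which the protein must recognize, can abolish labeling. Poor detection would masquerade as late or absent reactivation, and selecting Cy3-bright embryos would not prevent that, because brightness reports only delivery. Since support for this rule is limited, we will first validate GFP-channel spots against unmodified and non-targeting guides and single-molecule FISH. Timing analysis will begin once the design passes.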